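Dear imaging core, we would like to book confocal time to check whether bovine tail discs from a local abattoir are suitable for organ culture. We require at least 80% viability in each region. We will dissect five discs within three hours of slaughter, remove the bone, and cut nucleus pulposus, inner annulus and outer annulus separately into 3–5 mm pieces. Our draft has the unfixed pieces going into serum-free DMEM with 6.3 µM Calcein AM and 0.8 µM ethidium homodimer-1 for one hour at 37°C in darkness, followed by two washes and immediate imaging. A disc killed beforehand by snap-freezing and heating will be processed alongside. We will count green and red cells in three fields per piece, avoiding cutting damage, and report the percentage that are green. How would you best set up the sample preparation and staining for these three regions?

Your three-hour interval should cost little viability, since disc cells normally live with little oxygen. Serum-free medium avoids esterases that would cleave Calcein AM outside the cells, and imaging promptly without fixation preserves the signal. I would keep all of that.

The harder question is whether the dyes will reach the cells you count. An hour is ample for cells in a dish, but yours are embedded in dense matrix. The nucleus is rich in negatively charged proteoglycans that can bind the positively charged ethidium, while the annulus has tightly packed collagen that hinders dye entry and scatters light. The confocal will see perhaps 100 to 200 µm into a piece, and the best-stained part of that is the layer your blade injured. Going deeper to avoid the damage takes you towards cells that may show neither colour.

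Those cells would vanish from your denominator. If calcein labelling fails first, healthy tissue could fall below 80%, and if ethidium fails first, poor tissue could pass. Because the matrix changes across the disc, either error could resemble a real regional difference. Your killed disc cannot settle this, because it says nothing about calcein loading in living cells, and freezing and heating alter the matrix too.

Thinner pieces alone would leave the same matrix between the cut face and your imaging plane, so I would also loosen it. Cut slices about 1 mm thick and give them a brief, mild collagenase treatment, stopping while the cells remain embedded, then wash and stain as drafted. Use one extra disc to find the shortest effective treatment for each region, expecting the outer annulus to need longest.

Add Hoechst so that nuclei lacking both viability signals become countable. Also include undigested neighbouring slices in that pilot, because digestion can itself kill or release cells, and omit the enzyme wherever those already stain completely. I am fairly confident that access needs testing, but cannot predict the digestion times, so book the pilot session before the five discs.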